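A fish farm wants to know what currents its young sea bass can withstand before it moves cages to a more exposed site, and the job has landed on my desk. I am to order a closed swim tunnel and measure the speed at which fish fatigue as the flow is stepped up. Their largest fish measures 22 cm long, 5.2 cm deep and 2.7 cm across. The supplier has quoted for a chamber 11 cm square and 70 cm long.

I should order a chamber 24 cm square, with at least 88 cm between the screens. My largest fish presents π × 5.2 × 2.7 / 4, or 11 cm², to the flow. Siting cages depends on absolute speeds, so it should fill only about 2% of the opening, and √(11/0.02) rounds up to 24. Four body lengths then gives it space to burst and regain position.

The quoted chamber comes to 9%, which is tempting because convention allows 10%. But at that fraction I could read low by a fifth to a quarter. Water speeds up along the body, and a confined fish tends to beat faster instead of wider, even when its tail never reaches a wall. The solid-blocking formula would win back only around a fifth of what I lost.

If the pump budget will not stretch, I will settle for 15 cm, just below 5%. That figure is only precautionary, and the guidance rests on young grass carp. Before trusting it for bass, I would borrow a tunnel near 2%, calibrate both, and compare size-matched fish using the same steps and fatigue rule.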